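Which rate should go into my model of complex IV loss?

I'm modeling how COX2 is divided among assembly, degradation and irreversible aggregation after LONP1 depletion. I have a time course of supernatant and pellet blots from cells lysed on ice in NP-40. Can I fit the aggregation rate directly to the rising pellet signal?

Such pellets form from whatever mild detergent leaves sedimentable, including resistant aggregates, loose assemblies and incompletely extracted membranes. For COX2, your fit could therefore greatly overstate aggregation. Repeat the time course, sonicating half of each lysate on ice before centrifuging both halves alike. Confirm that aggregated CLPX still pellets while SOD2 and VDAC extract. Calculate pellet/(pellet + supernatant), scale by total COX2, and fit the sonicated excess over controls as your resistant pool, whose irreversibility remains an assumption. Model the released material separately. Evidence is too sparse to correct your existing values with a fixed factor.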